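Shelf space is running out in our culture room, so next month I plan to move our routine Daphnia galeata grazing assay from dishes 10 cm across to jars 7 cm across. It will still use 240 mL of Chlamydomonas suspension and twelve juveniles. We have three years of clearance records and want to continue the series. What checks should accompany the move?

Ordinarily you would check oxygen and run fresh algae-only controls, but both can look unchanged while the animals graze less. Your move lifts water depth divided by diameter from roughly 0.3 to 0.9. Expect more resting, swimming slower by a third or more, and lower clearance.

Keep the original ratio if possible. Otherwise, run dishes and jars on the same day from one batch of animals, with six grazed and six control vessels apiece, and measure the clearance difference before joining the records. Do not use the drop in speed as a correction factor.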